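Selection experiments are meant to discover which DNA sequences a zinc-finger protein binds. I mention them because, for unknown reasons, preparations that yield nothing often have perfectly respectable fluorescence and blots. Only a reproducible binding pattern separates good from bad. I hope you'll remember how little a reagent's portrait can say about its abilities.

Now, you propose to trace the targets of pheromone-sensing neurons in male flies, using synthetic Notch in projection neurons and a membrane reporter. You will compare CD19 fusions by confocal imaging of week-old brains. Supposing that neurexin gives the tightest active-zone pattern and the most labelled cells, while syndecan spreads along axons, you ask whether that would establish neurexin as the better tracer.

You too would be grading on looks, which rewards candidates that meet the visible requirement and miss the hidden one. Your puncta are the blot, and discriminating partners from bystanders is the binding pattern. Unlike the biochemist, you could mistake failure for abundance, because false partners add cells.

Neurexin fusions can label the wrong glomeruli's neurons while looking excellent, probably through residual ligand at nonsynaptic contacts. Syndecan can appear along axons and still trace selectively. Since other groups get varying results, please settle this in your own flies. Add a synaptobrevin fusion, and for each ligand count labelled uniglomerular neurons with dendrites outside the donor glomerulus. Drop any that exceeds driverless controls, and only then rank the rest by how many expected partners they find.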